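On platinum-iridium (Pt-10Ir) electrodes textured by femtosecond laser near 10 J/cm², just one minute of ethanol sonication breaks off pieces of the texture itself, up to about 10 µm long. Sonication also leaves lower capacitance, and generally lower charge storage, than cleaning with a CO₂-snow (dry-ice) jet. The surface still looks well textured, so if you examine it only afterward, you can miss the damage and attribute the cleaning's effects to your laser settings.

**What should I do instead?**

Texture the electrode in segments, spraying each finished segment with CO₂ snow from a nozzle at about 30° to the stage. This clears visible loose nanoparticles left by lasing and keeps the surface shape about as stable during short-term cycling as sonication does. It has costs: near 10 J/cm² it still removes pieces up to about 4 µm, and charge storage is generally below that of uncleaned electrodes.

Near 10 J/cm², spraying during lasing gives higher charge storage and capacitance than spraying afterward, but cuts delivered laser energy by about a sixth and produces smoother texture.

**Does the breakage cause the lower performance?**

It is a possible cause, but sonication also gives lower capacitance near 2 J/cm², where the main texture looks intact. An untested alternative is that sonication removes nanoparticles from valleys that the jet misses. Part of snow's advantage would then rest on particles that could shed later.

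**How far does this hold?**

The capacitance penalty is established for one-minute ethanol sonication of Pt-10Ir textured at roughly 2–10 J/cm². Breakage is established near 10 J/cm². Do not assume that milder texturing or gentler sonication prevents damage. For implants, test shedding and long-term performance before committing to snow.

**What if my process differs?**

For other metals or conditions, sonicate three textured electrodes and snow-clean three matched ones. Image identical spots by electron microscopy before cleaning, after cleaning and after 45 voltammetry cycles in saline. Missing micron-sized features reveal breakage. Switch to snow if it retains more texture, capacitance or charge storage with comparable stability. Otherwise keep sonicating, although a tie can mean both methods cause damage. This ranks the methods without explaining any performance gap.

**When is sonication still right?**

Sonicate smooth electrodes and blank foil, which have no fragile texture. Sonication is also adequate near 2 J/cm² if you need only a stable surface shape. When charge storage and capacitance matter on textured Pt-10Ir, use CO₂ snow.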